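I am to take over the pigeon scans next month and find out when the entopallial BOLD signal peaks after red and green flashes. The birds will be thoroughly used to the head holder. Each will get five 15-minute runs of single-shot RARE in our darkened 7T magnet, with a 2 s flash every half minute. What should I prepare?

That makes 75 minutes, mostly dark, with nothing to do. Habituated pigeons can seem to drift off in there, possibly from lack of engagement, so I'll video their eyes under flashes alone. I needn't forbid drinking for the images' sake, because with RARE at 7T it scarcely alters head motion or signal stability. If they doze and combined-response timing is acceptable, I'll seek approval to withhold water overnight, then offer 0.2 ml for 1 s within each flash. I'll check that this actually keeps their eyes open and write up the peak as that of light plus water.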